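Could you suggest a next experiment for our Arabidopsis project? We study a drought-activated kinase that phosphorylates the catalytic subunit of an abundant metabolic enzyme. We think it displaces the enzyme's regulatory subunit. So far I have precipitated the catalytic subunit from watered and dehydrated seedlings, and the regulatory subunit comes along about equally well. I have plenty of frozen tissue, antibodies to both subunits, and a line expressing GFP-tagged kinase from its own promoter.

Use your tagged line and capture the kinase with anti-GFP beads. A scarce kinase can occupy only a sliver of an abundant enzyme, so your present samples are probably dominated by complexes it is not acting on.

Start with a pilot. Divide the fraction of input catalytic subunit recovered by the fraction of kinase recovered. This estimates the share that is kinase-bound, although washing losses make it too low. It also checks whether an approach developed in mammalian cells is feasible for your proteins, since fleeting contacts will yield nothing.

Next, process several milligrams of protein from each watering condition with phosphatase inhibitors, using untagged seedlings to measure background. Detect all three proteins in inputs and eluates.

Calculate regulatory subunit per catalytic subunit, and catalytic subunit per kinase. Your hypothesis predicts that drought lowers the first and leaves the second alone. A proportional loss of both subunits means only weaker recruitment. Follow up with an inhibitor or inactive kinase, bearing in mind that a preference for unpartnered catalytic subunit could mimic displacement.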